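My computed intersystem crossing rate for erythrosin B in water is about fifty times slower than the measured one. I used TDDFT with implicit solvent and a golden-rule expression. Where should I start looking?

Start with the accepting triplets and their gaps, since an error of 0.1 to 0.2 eV can explain a factor of fifty. In order, I'd check these:

- Sum over all triplets below or near S1, then shift the gaps by ±0.2 eV. If that recovers the rate, get better energies from SCS-CC2 or STEOM-CCSD.
- Add Herzberg–Teller terms if small out-of-plane displacements raise the couplings sharply. That coupling may be borrowed from high-lying iodine lone-pair and C–I σ* states, which B3LYP can place far too low, so check their energies too.
- Confirm that iodine has a relativistic all-electron treatment or a spin–orbit ECP, especially if every coupling is tiny.
- Model the dianion with several explicit waters, because hydrogen bonding shifts the states.

Also compare against triplet yield divided by fluorescence lifetime, roughly 10¹⁰ s⁻¹ in water. Agreement within a factor of five is respectable.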